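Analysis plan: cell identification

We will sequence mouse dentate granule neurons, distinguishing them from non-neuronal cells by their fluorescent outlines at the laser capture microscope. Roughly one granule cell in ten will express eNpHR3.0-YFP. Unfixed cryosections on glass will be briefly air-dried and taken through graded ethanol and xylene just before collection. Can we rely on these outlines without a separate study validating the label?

Yes, this use is established. In fresh-frozen mouse brain prepared this way, eNpHR3.0-YFP outlines granule cell somata and dendrites, as does ChR2-YFP. The signal persists because the fluorophore is fused to a transmembrane protein, whereas soluble GFP or mCherry would vanish. Our tissue, glass slides and distinction between neurons and other cells all fall within that use.

We will dry 10–12 µm sections for five minutes, apply 75%, 95% and 100% ethanol for 30 seconds each, and clear in xylene for one minute. Capture will proceed without a separate validation study.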